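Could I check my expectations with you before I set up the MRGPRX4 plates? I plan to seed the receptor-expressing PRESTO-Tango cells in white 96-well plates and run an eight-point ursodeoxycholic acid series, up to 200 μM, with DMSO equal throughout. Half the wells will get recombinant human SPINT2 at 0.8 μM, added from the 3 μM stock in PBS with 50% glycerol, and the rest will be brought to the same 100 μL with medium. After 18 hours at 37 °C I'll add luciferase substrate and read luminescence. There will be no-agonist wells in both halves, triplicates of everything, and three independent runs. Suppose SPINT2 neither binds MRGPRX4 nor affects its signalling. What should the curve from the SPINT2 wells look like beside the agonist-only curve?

Let's start with what goes into each well. To reach 0.8 µM from a 3 µM stock, we need about 27 µL per 100 µL. That brings the SPINT2 wells to roughly 13% glycerol, while the comparison wells have none.

If that percentage is by volume, we have about 1.8 M glycerol in medium that is normally 0.3 osmolar. The cells will shrink abruptly, and although glycerol gradually enters them, they then spend 18 hours in a concentration far above the percent or so usually tolerated. Tango needs healthy cells to transcribe and translate luciferase, so we should expect severe suppression and probably substantial death. Subtracting the no-agonist wells cannot restore that lost response.

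We might also worry about manufacturing contaminants or added protein, but 0.8 µM is only tens of micrograms per millilitre. Any such effect should be minor beside the glycerol.

So we expect a much lower, probably almost flat, SPINT2 curve beside the rising agonist-only curve, mimicking noncompetitive inhibition even though SPINT2 is inert. Before plating, exchange the protein into medium or PBS, aiming for final glycerol below roughly 0.5%, match that vehicle in every well, and check viability. The curves should then overlap.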